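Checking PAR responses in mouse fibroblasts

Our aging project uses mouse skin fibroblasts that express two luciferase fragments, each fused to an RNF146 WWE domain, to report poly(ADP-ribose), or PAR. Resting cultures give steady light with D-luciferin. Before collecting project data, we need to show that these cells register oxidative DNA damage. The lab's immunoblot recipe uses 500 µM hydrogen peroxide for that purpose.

Light arises when PAR brings the fragments together, so every reading depends on both PAR and functioning luciferase. The blot dose can suppress light while PAR is still present, making a good reporter seem inactive.

1. Seed 10,000 cells per well in 96-well plates a day ahead, with eight replicates to average out noise.
2. Include cells with the nonbinding WWE mutation R163A on the N-terminal fragment, because they reveal effects unrelated to PAR binding.
3. Apply vehicle or twofold peroxide steps from about 3 to 200 µM for 30 minutes. Expect a useful window near 12.5–50 µM, but locate it yourself, since that guidance rests on one osteosarcoma line.
4. Change to medium containing 150 µg/mL D-luciferin and read after four minutes, so that timing is comparable.
5. Divide each line's treated mean by its vehicle mean. A sensor rise with a flat mutant indicates PAR, while a shared fall indicates interference.
6. Adopt a dose below the peak to avoid suppression. Check specificity by lowering the signal with a PARP inhibitor and raising it with a PARG inhibitor.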